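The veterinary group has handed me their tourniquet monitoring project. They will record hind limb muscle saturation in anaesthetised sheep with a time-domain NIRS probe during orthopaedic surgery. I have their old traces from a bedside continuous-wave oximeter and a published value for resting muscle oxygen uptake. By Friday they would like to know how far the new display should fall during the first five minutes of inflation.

I need a slope from this probe on this muscle. The old traces and the uptake figure cannot supply it, because sampled volume and algorithm shape the reading. Seeing deeper need not mean falling faster. On resting human forearm, time-domain readings may lose about 4 points per minute, under half what a clinical continuous-wave monitor can show.

That figure is thinly supported and isn't a sheep reference. I'll request pilot recordings, verify that distal flow stops, and fit the first minute. Then I'll estimate baseline minus five times that rate, checking that the decline stays straight.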